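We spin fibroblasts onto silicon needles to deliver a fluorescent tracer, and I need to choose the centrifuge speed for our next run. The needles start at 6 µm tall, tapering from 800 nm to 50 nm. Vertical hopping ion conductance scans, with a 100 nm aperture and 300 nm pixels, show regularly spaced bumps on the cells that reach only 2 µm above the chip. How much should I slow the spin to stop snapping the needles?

Keep the speed until you have confirmed breakage. Those bumps could be membrane around intact needles. A bare, nearly vertical shaft obstructs too little current to reach the setpoint, so protruding tips can go unrecorded.

Angle the pipette and its hopping axis about 33° above the chip to sense the shafts, allowing hops beyond height/sin 33°, roughly 11 µm. Convert to chip coordinates before judging lengths. Evidence for this approach is slim, so test it on an unused array, and use electron microscopy to check lengths and any scanning damage.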